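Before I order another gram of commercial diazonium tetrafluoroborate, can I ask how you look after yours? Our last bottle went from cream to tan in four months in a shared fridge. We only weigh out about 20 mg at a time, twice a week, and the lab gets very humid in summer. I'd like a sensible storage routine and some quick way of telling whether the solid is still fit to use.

I'd split the new bottle into small portions on arrival and keep them dry and dark at −20 °C. Your last one probably suffered from condensation each time it was opened cold. A gram will last you about six months, which is reasonable for the more stable salts, though two smaller bottles would be better if the price is similar.

Put 40 to 50 mg, a week's supply, into each of about twenty dry amber vials with plastic screw caps. Work in a glovebox if you have one, or quickly in your driest room. Store the vials in an airtight box with indicating silica gel, and keep the current one in its own jar of desiccant in the fridge. Let it warm for 30 minutes before opening, which is the habit that matters most in summer. Make solutions fresh, and keep them cold and away from light.

For a daily check, the solid should be pale and free flowing, and should dissolve in acetonitrile to give a clear solution without fizzing. Colour alone can mislead, because traces of azo products stain strongly. When in doubt, run a proton NMR spectrum straight after dissolving a few milligrams in deuterated acetonitrile, and compare it with one recorded on arrival. I'd replace the salt once new aromatic signals exceed about 5%, or sooner if your results drift. The IR band near 2250 to 2300 cm⁻¹ confirms that diazonium is present, but won't reveal modest losses.

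Slightly discoloured material can be rescued by dissolving about 100 mg in a little acetonitrile, precipitating with cold diethyl ether and drying without heat. Use a plastic spatula and avoid grinding or scraping, since even tetrafluoroborates can decompose violently. Anything dark, sticky or building pressure should go for hazardous disposal.

Before ordering, run that NMR on the tan bottle if you still have it, as it may be better than it looks.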